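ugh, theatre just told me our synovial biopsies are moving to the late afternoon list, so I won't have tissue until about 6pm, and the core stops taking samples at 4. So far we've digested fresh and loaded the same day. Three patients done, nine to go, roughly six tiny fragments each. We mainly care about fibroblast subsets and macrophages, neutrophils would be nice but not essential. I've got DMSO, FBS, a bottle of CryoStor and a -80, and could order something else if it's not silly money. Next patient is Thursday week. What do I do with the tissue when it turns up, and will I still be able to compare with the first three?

Freeze the fragments intact in CryoStor, then thaw, digest and load on a morning that suits. This is well established for synovium. Fibroblasts and macrophages recover well, though you'll lose most neutrophils.

- Check that your bottle is CS10. Otherwise, use 10% DMSO in FBS, and stick with one medium.
- Put about three fragments in each cryovial with 1 ml of cold medium, and leave on ice for 10 minutes.
- Freeze at -80 in a Mr Frosty or CoolCell (order one now if needed). Find liquid nitrogen space for storage beyond a few weeks.
- Thaw quickly at 37°C, rinse in warm RPMI with 10% FBS, and digest as usual, pooling each patient's vials for yield.

You can still compare with the first three. The same subsets should appear, but proportions and stress genes can shift. Integrate with Harmony for annotation, include fresh versus frozen in pseudobulk models, and check that findings hold in the frozen nine alone, especially if the first three share a clinical group.

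Before Thursday week, try a practice freeze on spare arthroplasty synovium if you can, since yield is the main risk. If it's poor, test holding tissue overnight at 4°C in HypoThermosol and digesting first thing.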